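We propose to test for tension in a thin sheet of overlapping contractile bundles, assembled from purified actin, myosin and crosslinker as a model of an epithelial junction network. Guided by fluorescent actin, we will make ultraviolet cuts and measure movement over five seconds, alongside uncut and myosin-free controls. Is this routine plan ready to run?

Review: Firing into a thin specimen with only one component visible raises the question of what else gets hit, since the target will be credited with any response. In the fly amnioserosa, unlabelled nuclei lie under junctions, and striking them is associated with outward movement that looks like tension.

That problem requires nuclei, and a sheet built from purified proteins has none. Everything you will cut belongs to the network under test.

The plan is ready. Aim with the actin channel, keep the pulse settings constant, and compare displacement with both controls. Outward recoil that depends on myosin can be read as motor-generated tension.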